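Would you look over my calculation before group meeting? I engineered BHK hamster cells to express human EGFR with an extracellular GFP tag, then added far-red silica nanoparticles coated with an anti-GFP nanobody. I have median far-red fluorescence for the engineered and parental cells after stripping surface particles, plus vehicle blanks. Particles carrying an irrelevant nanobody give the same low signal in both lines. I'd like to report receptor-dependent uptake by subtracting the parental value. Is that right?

Subtracting the parental signal is standard, and its weakness is that it counts any delivery through the host's own receptor as background. That matters when the targeting antibody recognizes the ortholog, as an anti-EGFR antibody may in hamster cells. You would then need to compete with free antibody in both lines to find the nonspecific share.

Your nanobody binds GFP, though. Hamster EGFR has no GFP tag, and hamsters have no GFP ortholog, so the parental cells lack the target. Your irrelevant-nanobody particles also show that the lines have similar nonspecific uptake. Go ahead with your calculation.

For each independent run, subtract each line's vehicle median from its treated median. Call the engineered result E and the parental result P. Report E − P as uptake through the tagged receptor and (E − P)/E as the dependent fraction, with P as your estimate of nonspecific uptake. Show the spread across runs, and label the slide to make clear that the particles target the GFP tag.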